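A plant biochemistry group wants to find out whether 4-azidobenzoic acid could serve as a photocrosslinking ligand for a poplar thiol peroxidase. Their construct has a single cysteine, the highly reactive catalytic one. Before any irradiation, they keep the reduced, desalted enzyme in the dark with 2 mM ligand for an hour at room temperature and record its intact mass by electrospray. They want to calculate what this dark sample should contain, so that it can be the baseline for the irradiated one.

The dark sample already pairs a very reactive thiol with a millimolar aryl azide. These can react within the hour without light, copper or alkyne, so a baseline of unchanged enzyme cannot be assumed.

The expected masses follow from counting atoms. Let M be the average mass of the reduced enzyme. The thiol attacks the azide, nitrogen gas escapes, and everything else stays attached as a sulfenamide. Its mass is therefore M + 163.14 − 28.01, or M + 135.13 Da. The protein can also appear without one sulfur atom, at M − 32.06 Da, possibly because the adduct breaks down in the instrument. Deconvolve on both sides of M and look for these two species alongside any remaining parent.

Photocrosslinking also expels nitrogen and gives the same +135.13 Da, so that shift alone cannot prove that light caused the attachment.

Direct evidence comes from just one protein and an azidocoumarin, so test this pair. Run dark samples of solvent-treated and thiol-blocked enzyme. Both products should be missing from each if they require ligand and free cysteine.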